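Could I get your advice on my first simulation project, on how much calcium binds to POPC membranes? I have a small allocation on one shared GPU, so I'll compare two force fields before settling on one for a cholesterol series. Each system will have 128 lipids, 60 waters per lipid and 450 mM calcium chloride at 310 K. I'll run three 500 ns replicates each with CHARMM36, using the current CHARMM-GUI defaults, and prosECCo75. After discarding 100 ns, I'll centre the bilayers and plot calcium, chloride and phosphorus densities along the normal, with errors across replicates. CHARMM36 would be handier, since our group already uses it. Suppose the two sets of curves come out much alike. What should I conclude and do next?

Matching curves would tell you that both models put calcium at similar depths, but they could still disagree about binding. A density profile is a good guide when ions near the surface are attached to it. In a rough, hydrated headgroup layer, however, a calcium touching a phosphate oxygen and one separated from it by water can sit at the same height.

That matters for this pair. Current CHARMM-GUI defaults include pair-specific corrections, called NBFIX, that curb excessive calcium binding by making close contact with particular oxygens less favourable. prosECCo75 tackles the same problem by scaling charges. The risk is that CHARMM36 gives mostly hydrated calcium near the headgroups while prosECCo75 gives direct contacts, with similar profiles overall. I can't be sure how large the difference will be, but the two states could respond differently when cholesterol changes headgroup spacing.

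Your box holds roughly 60 calcium ions, so agreement caused by both membranes exhausting the supply is unlikely with these weaker-binding models, and your density plateaus would reveal it. The bilayer size is reasonable too. Slow exchange could matter, but three 500 ns replicates are a sensible start, and I wouldn't spend your allocation extending them without evidence of drift.

Before choosing, use the trajectories you will already have to calculate calcium radial distributions around phosphate and carbonyl oxygens. Count direct contacts, within about 0.3 nm, separately from water-separated ones, following the number of ions in each state over time. If those counts are steady and agree between models, use CHARMM36 for convenience, without taking agreement as proof of accuracy. If CHARMM36 shows almost no direct binding while prosECCo75 does, I would use prosECCo75 for the cholesterol series, since it imposes no special penalty on the contact you are studying, and report the binding as model-dependent.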